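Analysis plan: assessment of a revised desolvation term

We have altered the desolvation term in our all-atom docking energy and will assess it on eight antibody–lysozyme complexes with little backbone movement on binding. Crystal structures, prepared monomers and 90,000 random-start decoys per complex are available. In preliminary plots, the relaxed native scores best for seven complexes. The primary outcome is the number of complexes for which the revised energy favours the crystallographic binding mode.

The preliminary plots will not establish passes. Random-start searches stay local and can miss funnels deeper than the native, which further polishing would not reveal.

Competitors will come from low-resolution, rigid-body replica exchange with unbiased moves. Three pilot-selected temperatures will span mostly bound to mostly unbound, targeting 25% swap acceptance. A harmonic penalty will act beyond a centre separation equal to both maximum radii plus 8 Å. Each complex will receive four randomly started, five-million-step simulations, with swap attempts and snapshots every 1,000 steps. Two will cap the contact reward at −10 Rosetta units.

After dropping the hottest level and interchain scores above +10, we will refine every remaining pose. The reference will be 1,000 identical refinements of the same monomers superimposed on the crystal complex.

We will plot interface energy against interface RMSD. A provisional pass requires repeated binding and unbinding, agreement between simulations, dense funnels and a clearly lowest native basin. A clearly deeper non-native basin from either search means failure. All other outcomes will be inconclusive.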